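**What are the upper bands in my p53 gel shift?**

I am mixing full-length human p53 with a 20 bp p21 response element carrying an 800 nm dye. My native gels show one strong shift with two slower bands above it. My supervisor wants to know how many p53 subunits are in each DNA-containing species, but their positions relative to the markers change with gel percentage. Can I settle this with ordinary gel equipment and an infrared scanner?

**Best answer**

Yes. Fix the complexes lightly and size them on a cold SDS gel, which removes much of the influence of shape and charge. You might expect all your probe to end up at the front, because glutaraldehyde barely reacts with duplexes. In fact, enough stays with fixed p53 to light up its oligomers.

Incubate up to 2.5 µg protein with up to 250 ng DNA in 50 µl for 15 minutes at 25°C. Add fresh glutaraldehyde to 0.025% for 20 minutes, then SDS sample buffer, and skip heating as a precaution. Run a 4–12% MOPS gel at 150 V and 4°C for about 3.5 hours. Scan before staining for protein, then superimpose the images.

Fluorescence near 260 kDa marks a DNA-bearing tetramer, and each further 200–250 kDa is another tetramer. A duplex contributes only about 12 kDa.

Even nonspecific DNA labels the single tetramer, so add a scrambled competitor in your other channel and watch the upper bands. Include protein alone and a binding-defective mutant. Don't fit a Kd, since the fraction of DNA retained is unknown.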